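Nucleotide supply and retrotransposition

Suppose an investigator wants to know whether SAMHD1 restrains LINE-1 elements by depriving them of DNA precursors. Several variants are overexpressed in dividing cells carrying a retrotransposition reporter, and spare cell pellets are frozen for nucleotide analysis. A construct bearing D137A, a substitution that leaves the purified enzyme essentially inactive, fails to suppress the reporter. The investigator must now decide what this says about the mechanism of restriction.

The usual inference is that restriction vanished because hydrolysis did, but this assumes that D137A is inactive in cells. When overexpressed, this allosteric mutant can still lower dNTPs, leaving pools between those of empty vector and wild type. Lost restriction therefore cannot demonstrate lost hydrolysis. Use the catalytic mutant D207N at matched expression as the null, and measure pools and restriction separately for every construct. Findings differ among laboratories, so check where D137A falls relative to empty vector, D207N and wild type in the reporter cells before proposing a mechanism.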